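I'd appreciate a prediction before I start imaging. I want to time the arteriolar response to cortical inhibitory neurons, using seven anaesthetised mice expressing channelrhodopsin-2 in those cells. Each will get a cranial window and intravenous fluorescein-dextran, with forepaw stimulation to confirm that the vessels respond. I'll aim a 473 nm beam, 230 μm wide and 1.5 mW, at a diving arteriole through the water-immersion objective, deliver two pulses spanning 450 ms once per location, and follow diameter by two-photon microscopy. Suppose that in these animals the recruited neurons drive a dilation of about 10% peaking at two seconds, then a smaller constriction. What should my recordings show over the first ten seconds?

I'll start with the dose. Spreading 1.5 mW over a 230 μm spot gives about 36 mW/mm², well above the roughly 1 mW/mm² needed for channelrhodopsin-2, so superficial neurons should be recruited despite scattering. Even continuous illumination for 450 ms delivers only 0.68 mJ.

Could that light move the vessel by itself? Heat spreads roughly half a millimetre in that time, through tissue with a heat capacity of around 1–2 mJ per degree. I estimate a few tenths of a degree of warming, perhaps briefly more at the vessel, mostly gone before the two-second peak. To rival a 10% dilation, I'd expect to need sustained warming of degrees. Blue light can also relax smooth muscle directly, but one subsecond exposure should contribute little. An opsin-negative mouse would confirm that.

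I also notice that 473 nm excites fluorescein, so the pulses could saturate the detectors and bleach plasma dye. However, arteriolar blood moving at several millimetres per second crosses the spot in under roughly 0.1 seconds, replenishing the dye. With the detectors gated or shuttered, I'd lose only about the first half-second.

I therefore expect your recordings to show the biphasic response: a brief stimulus gap or artefact, dilation emerging within about a second, and a peak near 10% at two seconds, taking a 20 μm vessel to 22 μm. Diameter should then cross baseline at roughly three to five seconds, constrict by a few percent, and be recovering by ten seconds.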